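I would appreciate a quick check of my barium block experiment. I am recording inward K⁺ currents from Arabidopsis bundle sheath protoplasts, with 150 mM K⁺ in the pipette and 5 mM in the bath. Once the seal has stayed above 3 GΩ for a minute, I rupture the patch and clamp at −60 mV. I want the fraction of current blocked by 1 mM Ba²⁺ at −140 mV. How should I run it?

Most people would keep −60 mV and compare test pulses before, during and after barium, and that is right here. A 0 mV hold is advised when leaf protoplasts enter whole-cell mode without first sealing tightly, because negative holding then often produces a runaway inward current. You establish a stable gigaseal before rupture, so you have no such reason to change.

1. Let the baseline settle after break-in, measure access resistance and compensate for it. Allow for the junction potential when setting your test voltage.
2. Pulse to −140 mV until the current levels off, then return to −60 mV. Repeat every 20 seconds until responses are reproducible.
3. Perfuse 1 mM Ba²⁺ and continue until the response is steady.
4. Measure current at the same point late in each pulse, subtracting leak estimated at voltages where the channels are closed.
5. Calculate the blocked fraction for each cell as 1 − I_barium/I_control.
6. Wash out and recheck access, so that you can distinguish block from rundown or a clogging pipette.

Report the test voltage with your result, since barium block depends on voltage.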